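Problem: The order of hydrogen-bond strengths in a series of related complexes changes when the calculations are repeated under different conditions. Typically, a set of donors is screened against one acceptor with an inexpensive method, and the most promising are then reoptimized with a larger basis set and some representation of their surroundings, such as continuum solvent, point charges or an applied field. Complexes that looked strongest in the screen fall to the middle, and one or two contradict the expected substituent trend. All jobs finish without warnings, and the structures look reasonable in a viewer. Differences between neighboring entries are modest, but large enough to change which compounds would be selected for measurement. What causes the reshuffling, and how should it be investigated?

The likeliest cause is that the gaps between complexes are smaller than the errors of the screening method. Small basis sets overbind some donors more than others through basis set superposition error, and missing dispersion penalizes bulky ones. Selecting the top scorers also selects favorable errors, so some fall back on refinement. Next most likely are changes of conformer during reoptimization and real environmental effects. Solvent can stabilize a polar free donor more than its complex, while a field favors complexes that gain dipole along it.

To separate these, take four to six complexes, including the anomalies and a well-behaved reference, and change one thing at a time. First run counterpoise-corrected single points on the screening geometries with a dispersion-corrected hybrid and def2-TZVPD. Then add the environment at fixed geometry, and finally reoptimize. The step at which the order changes identifies the cause.

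If it is the first step, rescore the whole screen at the better level. If it is the environment, confirm that the monomers received the same treatment and that fields or charges are placed consistently relative to each hydrogen bond. A change that survives those checks is probably real within that model. If it is reoptimization, search conformers of both complexes and free donors, for example with CREST, and refine those within about 12 kJ/mol of the lowest. For the substituent outliers, look especially for an internal hydrogen bond in the free donor or a second contact in the complex.

For selection, use the conditions closest to the experiment, and compare free energies if association constants will be measured. Treat gaps below about 2 kJ/mol as ties, and check decisive electronic energies with DLPNO-CCSD(T). Refine a few rejected donors too, since the screen may have missed good ones. If the order remains sensitive to reasonable choices, measure a varied group from the top tier, including one outlier.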